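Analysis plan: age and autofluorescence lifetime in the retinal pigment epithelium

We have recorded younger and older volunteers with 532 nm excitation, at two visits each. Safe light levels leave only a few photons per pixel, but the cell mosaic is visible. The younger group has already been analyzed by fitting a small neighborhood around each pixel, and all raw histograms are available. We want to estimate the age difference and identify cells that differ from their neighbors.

Sparse decays contain few late photons, so their fits may underestimate the slow tail. This is a possible, untested reason why pooling photons per cell gives longer retinal lifetimes than pixel-kernel fitting. Pooling only the older group could mimic aging, so we will process both groups identically.

We will segment the mosaic and sum each cell's raw histograms, omitting one-pixel borders and incomplete cells. Cells with at least 300 photons will receive a biexponential maximum-likelihood fit, giving τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1. The age comparison will treat subjects as replicates.

Fit components repeat poorly even after pooling and will be reported only as image averages. Individual cells will be compared by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the histogram and ω is 2π times the laser repetition rate.

Findings differ between laboratories, and the offset can depend on counts and estimator. We will therefore run both methods on every recording and report the paired differences.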